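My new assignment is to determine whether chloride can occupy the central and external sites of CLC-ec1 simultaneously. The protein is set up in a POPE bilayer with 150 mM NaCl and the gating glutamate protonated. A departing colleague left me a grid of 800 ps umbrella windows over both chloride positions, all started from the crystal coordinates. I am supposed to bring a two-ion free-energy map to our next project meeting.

Simply pooling these windows could give me the wrong answer. F357 lines both sites through its amide, and its χ1 couples to that backbone although the ring points away. Sporadic flips could shift the map by several kcal/mol and remove the doubly occupied well. I need torsion traces for all the lining residues first.

If F357 is slow here, I will run the grid twice, restraining χ1 near −160° in one set and −70° in the other, only firmly enough to prevent escape. Each chloride gets 0.5 Å spacing and 20 kcal/mol/Å². Each set gets its own WHAM solution and its own energy zero.

To learn which rotamer is preferred, I will then sample χ1 in 10° steps at 20 kcal/mol/rad² for the empty, central-only, external-only and doubly occupied pore, starting from both basins to test convergence. I expect central chloride to favor −160°, and the maps should reflect the same coupling. The −70° state rests on simulation rather than an observed structure, so I must verify its relevance in my trajectories.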